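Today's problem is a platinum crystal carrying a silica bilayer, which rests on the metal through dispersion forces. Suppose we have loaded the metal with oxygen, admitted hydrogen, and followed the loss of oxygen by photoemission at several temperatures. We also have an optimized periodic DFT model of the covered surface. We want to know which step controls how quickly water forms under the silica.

The usual move is to freeze the silica, but that stops it lifting and assumes a lateral position nobody knows. That position can shift a barrier by roughly 0.7 eV. So calculate the pathway twice from your optimized structure. First let the film relax completely. Then hold every film atom's x and y at their starting values, leaving z free. Include hydrogen entry and water escape through both layers each time, and solve a separate kinetic model for each series. If both identify the same controlling step, trust it. Where their rates differ, report the range.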